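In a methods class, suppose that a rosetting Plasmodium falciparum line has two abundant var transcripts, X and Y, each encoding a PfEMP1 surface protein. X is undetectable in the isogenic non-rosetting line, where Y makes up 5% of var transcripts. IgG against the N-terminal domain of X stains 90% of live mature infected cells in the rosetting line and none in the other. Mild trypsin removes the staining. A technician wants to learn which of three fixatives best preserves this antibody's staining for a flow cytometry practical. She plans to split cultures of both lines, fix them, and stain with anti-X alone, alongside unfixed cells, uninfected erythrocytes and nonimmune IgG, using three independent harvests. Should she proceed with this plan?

The second abundant transcript raises the possibility that Y, instead of X, causes rosetting or binds the antibody. Which protein causes rosetting has no bearing on a fixative comparison. Cross-reaction looks unlikely, because if Y's 5% transcript share corresponds even roughly to a few percent of cells, the non-rosetting line should show a stained minority, and it shows none. Even without perfect proof of specificity, she has a bright, trypsin-sensitive surface signal whose preservation she can measure.

Fixation could create misleading signal by raising autofluorescence, making cells sticky or exposing internal antigens. Her fixed non-rosetting cells, uninfected erythrocytes and nonimmune IgG should reveal most of that. Access to internal X could add some specific signal, but the unfixed sample supplies the pattern to match, and the practical needs faithful staining without any new claim about location. Switching of var genes, typically a few percent per cycle or less, cannot bias the ranking when every fixative receives part of the same harvest.

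Using anti-X alone also leaves infected cells without an independent label. At an illustrative 5% parasitaemia of mature stages, though, about 4.5% of cells should stain, giving over 2,000 positives in 50,000 events. Split samples start with the same parasitaemia, so a loss of brightness or positive cells will be evident.

What remains is the order of events. Live rosettes are held by reversible contacts that pipetting, and often antibody against the adhesin, can loosen. A crosslinking fixative added first may lock them together within minutes. An infected cell with three or four partners could then be partly shielded or excluded by the singlet gate, making a good fixative look poor. The non-rosetting control would not reveal this. It is a risk whose size depends on how sturdy this line's rosettes are.

I am fairly sure the design will answer her question, so she should proceed, dispersing the rosettes just before splitting and fixing. Heparin works for many lines, and she should use it on both cultures, confirming separation under the microscope.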